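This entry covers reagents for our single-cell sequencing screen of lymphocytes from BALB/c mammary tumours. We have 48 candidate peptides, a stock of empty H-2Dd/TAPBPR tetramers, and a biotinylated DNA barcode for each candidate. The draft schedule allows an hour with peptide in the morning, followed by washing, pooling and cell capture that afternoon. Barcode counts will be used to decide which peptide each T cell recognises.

The one-hour incubation stands out, because H-2Dd still carries TAPBPR at that point, even with high-affinity peptides. Retained chaperone weakens staining and catalyses further exchange, so pooled peptides could end up under the wrong barcodes.

1. Start a day early. Incubate each barcoded tetramer overnight at 4 °C with peptide in tenfold molar excess over MHC monomer. This matters most, because displacement is slow.
2. Add a tenfold molar excess of biotin for one hour at room temperature to fill spare streptavidin sites. Barcodes must already be attached, since they need those sites.
3. Wash each specificity separately with about 1,000 volumes of PBS on a 100 kDa spin filter. This clears free peptide and released chaperone, but cannot strip bound TAPBPR.
4. Compare each retentate with a no-peptide control by SDS-PAGE, since loading rates are poorly characterised across peptides. If TAPBPR persists at 45–50 kDa, extend loading and confirm peptide binding before rewashing.
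5. Pool only preparations lacking that band, to protect the barcode assignments. Keep them at 4 °C for at most three weeks.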